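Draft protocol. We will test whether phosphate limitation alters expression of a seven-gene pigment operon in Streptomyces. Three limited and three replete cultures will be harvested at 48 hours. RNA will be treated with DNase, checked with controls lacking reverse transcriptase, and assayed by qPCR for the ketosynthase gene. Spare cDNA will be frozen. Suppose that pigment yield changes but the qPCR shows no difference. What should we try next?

Comments. Genomic DNA could mask a difference, but your controls without reverse transcriptase would expose it.

The weaker point is that seven genes are judged by one. Neighbors on a transcript can respond differently to a stress, probably because RNA is started, ended or degraded unevenly along the operon. Evidence for this is limited and comes from a cyanobacterium, so treat it as a suspicion in Streptomyces.

A steady ketosynthase message could sit beside a changing tailoring message, and you would wrongly decide that the pigment is controlled only after the RNA stage. Your null would apply to the ketosynthase gene at 48 hours and to nothing else. Continue as follows.

1. List all seven genes by role, and assay each from the frozen cDNA with its own amplicon.
2. Repeat with daily sampling at a fixed hour, through limitation and recovery, measuring growth and pigment per unit biomass too.
3. Test interactions involving gene and treatment, and confirm surprises with a second amplicon.
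4. Report each gene beside the pigment curve, claiming no effect only if every interval excludes a meaningful change.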